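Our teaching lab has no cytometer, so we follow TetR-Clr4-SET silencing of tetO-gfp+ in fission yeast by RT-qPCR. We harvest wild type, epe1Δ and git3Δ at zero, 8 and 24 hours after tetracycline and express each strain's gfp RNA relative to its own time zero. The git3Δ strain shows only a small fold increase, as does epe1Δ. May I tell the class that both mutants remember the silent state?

First undo the scaling to time zero. Express gfp relative to a stable reference transcript, then compare the untreated strains with each other and with an unsilenced control.

Unlike epe1Δ, git3Δ tends to be poorly silenced at this reporter before any drug is added. A transcript that starts high has little room to rise, so a small fold change can look like memory. The evidence for this defect is limited, and your time-zero samples will show its size.

If git3Δ starts high, report defective initial silencing and leave its inheritance undecided. No ratio can supply the starting chromatin it lacked. For strains that start equally repressed, compare recovery by doublings as well as hours. Bulk RNA hides subpopulations, so check starting uniformity by microscopy if you can.

To show the class reduced Epe1 function, use ade6+ just outside the mating-type boundary, with colony color and RT-qPCR. Expect git3Δ to increase silencing there, less strongly than epe1Δ. Explain that this demonstrates spreading and does not settle inheritance.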